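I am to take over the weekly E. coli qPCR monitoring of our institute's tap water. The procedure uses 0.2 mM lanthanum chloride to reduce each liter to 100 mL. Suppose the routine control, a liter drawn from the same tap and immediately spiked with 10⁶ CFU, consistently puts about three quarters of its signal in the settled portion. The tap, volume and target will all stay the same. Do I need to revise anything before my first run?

I should keep using lanthanum alone. I would worry if the good capture came only from autoclaved water, because non-autoclaved tap water can then give no enrichment, and adding 20 mM sodium bicarbonate first can help. But this control uses water straight from the very tap I will monitor, with my own target, and it is comfortably above 60%. Some tap water simply works well for E. coli, and the control already shows that ours does. I will follow the existing procedure and add no bicarbonate.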